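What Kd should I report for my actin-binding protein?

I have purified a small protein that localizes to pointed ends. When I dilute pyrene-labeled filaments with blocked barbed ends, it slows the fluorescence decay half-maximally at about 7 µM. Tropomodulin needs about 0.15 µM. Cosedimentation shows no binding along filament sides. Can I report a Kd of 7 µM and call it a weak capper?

**Best answer:** People usually read that midpoint as affinity, but even without side binding, it only measures protection against subunit loss. Blocking addition can take a hundredfold less protein, so yours could rival tropomodulin.

Titrate both proteins from low nanomolar upward on barbed-end-capped seeds, add 2 µM pyrene-labeled actin monomers, and divide initial slopes by the seeds-only control slope. Fit r = 1 − A·c/(K + c), with concentration c and maximal inhibition A. Report K as an apparent Kd and 7 µM as a depolymerization IC50. This gap is known from just one protein family, so yours may still prove weak.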